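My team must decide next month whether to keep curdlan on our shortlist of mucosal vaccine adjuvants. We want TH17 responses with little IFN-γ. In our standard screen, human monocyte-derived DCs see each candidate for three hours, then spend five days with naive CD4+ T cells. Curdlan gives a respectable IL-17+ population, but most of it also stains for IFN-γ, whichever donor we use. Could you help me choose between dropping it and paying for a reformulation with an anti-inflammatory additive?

Hold off on both, because your screen may be creating the feature you want to remove. DCs need many hours after sensing curdlan to activate TGF-β, which suppresses IFN-γ in developing TH17 cells. Introducing T cells at three hours probably gets ahead of that process in every donor. With two days of priming, you can expect co-producers to make up nearer a fifth than three quarters, which could reverse your decision.

Use the month this way.

1. Rerun curdlan with 48 h and 3 h priming side by side, plus untreated DCs, all donor-matched. Plate equal numbers of DCs and naive T cells, and restimulate five days later. This is the deciding comparison.
2. Include 3 h co-cultures containing active TGF-β1 (20 ng/ml) and 48 h co-cultures containing a TGF-β receptor II blocking antibody (5 µg/ml). Less co-production in the former and more in the latter would implicate TGF-β.
3. Confirm with a reporter cell time course that TGF-β is active when T cells enter. Acidified ELISA samples only give you the unchanging total.
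4. Score yield as total IL-17+ frequency, and phenotype as double-positive cells over all IL-17+ cells. Equal yields can conceal opposite phenotypes.
5. Check whether sorted IL-17+ cells favor IL10, MAF and PTGDS, the non-pathogenic pattern you want, over IFNG, TBX21, IL1R1 and CXCL3.

If longer priming and added TGF-β1 each make co-producers a minority, the original screen is no reason to drop or reformulate curdlan. If they stay dominant, first exclude interrupted type I interferon signaling and excessive IFN-β, either of which prevents TGF-β activation.

Write the priming duration beside each shortlist score, and give candidates acting through other receptors their own time courses. Support for this approach comes from few donors and cultured DCs, so even a favorable profile leaves safety and efficacy to be tested in vivo.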